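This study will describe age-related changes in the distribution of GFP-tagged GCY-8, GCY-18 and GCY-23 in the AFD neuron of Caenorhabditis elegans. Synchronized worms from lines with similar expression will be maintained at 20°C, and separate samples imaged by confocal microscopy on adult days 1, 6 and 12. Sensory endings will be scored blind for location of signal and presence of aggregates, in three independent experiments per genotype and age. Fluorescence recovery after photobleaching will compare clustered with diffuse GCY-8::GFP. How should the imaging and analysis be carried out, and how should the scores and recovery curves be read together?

My first question is whether GFP could create the clusters itself. It is normally very soluble, though its weak dimerization can matter on crowded membranes. To explain an age trend, it would have to clump increasingly at these expression levels, which seems unlikely to dominate. Similar expression helps comparisons between lines, and an age-matched, membrane-targeted GFP in AFD would check the tag.

I also wonder whether bleaching such a small ending would exhaust the mobile pool and mimic immobility. Small bleach spots and normalization to total ending fluorescence should handle that.

I would collect unsaturated z-stacks with identical settings, immobilization and mounting times, then score location and aggregates separately using predefined criteria, reporting proportions of worms by age and line. For photobleaching, I would compare equal-sized clustered and diffuse regions at the same age, ideally in the same animals, correct for background and drift, and fit mobile fraction and half-time.

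The scores tell me where and how often clusters appear, and recovery tells me whether they exchange protein. More clusters with poor recovery would support age-related accumulation of immobile GCY-8::GFP, consistent with aggregation, while rapid recovery would indicate dynamic enrichment. I would keep that mobility conclusion to GCY-8.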